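"The antibiotic is inactive" is the tempting conclusion when bacteria survive treatment inside catheter pieces implanted under a mouse's skin. Yet the same drug can work if the tubes are first split open. Host tissue plugs intact tubes, probably keeping the drug out.

Similarly, a stained fish retina can seem short of cells wherever the eye's jelly still clings to it, because the cells beneath take up too little dye to be counted. Both measurements assume that a reagent has passed through whatever covers its target.

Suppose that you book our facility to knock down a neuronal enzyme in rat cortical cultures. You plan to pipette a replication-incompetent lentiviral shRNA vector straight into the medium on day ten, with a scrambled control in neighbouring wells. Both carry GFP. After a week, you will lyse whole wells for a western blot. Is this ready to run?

We would ask what covers the cells by then, since covered targets tend to escape treatment. Maturing neurons lay down a hyaluronan-rich matrix, which appears to hinder the vector much as the plug may hinder the drug, or the jelly the dye. Missed neurons will contribute their full share of protein to your lysate, and you could discard a good hairpin as weak.

Tubes can be split and jelly picked away, but this covering needs gentle digestion. Hyaluronidase at 10–30 U/mL increases neuronal transduction without detectable extra death. Prepare 90 U/mL in complete medium on the day, add it warm as one-third of the final volume, then add vector and leave both for at least 48 hours. Treat scrambled controls identically, and check that hyaluronidase alone doesn't shift your protein. Before judging the blot, count the fraction of NeuN-positive cells expressing GFP in a sister well.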